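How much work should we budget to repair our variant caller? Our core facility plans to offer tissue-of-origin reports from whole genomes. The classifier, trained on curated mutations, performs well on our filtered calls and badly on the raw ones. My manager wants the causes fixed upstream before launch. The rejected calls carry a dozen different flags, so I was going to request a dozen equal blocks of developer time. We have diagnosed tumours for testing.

You may need one repair far more than the others. A single false substitution, recurring in a context such as guanine repeats, can cause most of the loss because it biases every sample similarly.

Before budgeting, compare trinucleotide spectra of rejected, passing and training calls within tumour types. Find classes inflated across unrelated cancers and inspect their context. Drop each suspect's rejected calls alone, then rescore with the same model. Its share is the accuracy gained divided by the gain from full filtering. Allocate time by those shares, and keep full filtering for reports.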